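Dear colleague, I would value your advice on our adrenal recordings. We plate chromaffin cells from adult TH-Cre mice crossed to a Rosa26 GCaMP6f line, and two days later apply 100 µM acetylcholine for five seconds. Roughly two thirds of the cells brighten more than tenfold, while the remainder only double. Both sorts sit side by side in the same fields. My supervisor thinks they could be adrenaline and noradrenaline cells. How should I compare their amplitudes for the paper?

Before assigning cell types, find out whether the cells that only double are also the faintest at rest. A Rosa26 reporter does not guarantee even labeling, and with TH-Cre, scarcely visible cells can return about one seventh of the usual ratio while responding at normal speed.

Normalization may not protect you. Subtracting an empty region leaves the cell's own autofluorescence, A, alongside resting indicator fluorescence, G. A true fold change R then appears as 1 + (R − 1) × G/(G + A), which approaches one as G shrinks. Here is how I would proceed.

1. Return to the raw movies, keeping those with matching illumination, exposure and gain. Plot every cell's peak F/F0 against its background-subtracted baseline. This is the most informative step.
2. Measure time to peak and half-width, and inspect noise and bleaching. Faint, noisy cells that bleach but keep normal kinetics point to low expression. If the small responders are bright, consider high resting calcium. If baselines overlap or kinetics differ, physiological ideas such as your supervisor's merit testing.
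3. Stain for GFP and tyrosine hydroxylase to assess expression and identity independently. Image reporter-negative cells live to estimate A, and remember that it biases an ionomycin F0/Fmax calibration too.
4. If brightness explains the split, classify cells by baseline. Call them cells with high or low basal GCaMP fluorescence, consistent with differing expression. Give each class its own count, amplitude and kinetics. Avoid a combined mean or any claim of reduced calcium entry.
5. Before breeding more mice, inspect labeling in several animals. TH-Cre sometimes reaches only about a tenth of chromaffin cells, whereas Sox10-Cre can label nearly all, with consistently large responses. It marks glia as well, so confirm identity if you move to slices.

Keep the wording cautious. The association with dimness has only modest support, the autofluorescence mechanism has not been tested, and the reason for the patchiness is unknown. Your own plot and staining should decide what you claim.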